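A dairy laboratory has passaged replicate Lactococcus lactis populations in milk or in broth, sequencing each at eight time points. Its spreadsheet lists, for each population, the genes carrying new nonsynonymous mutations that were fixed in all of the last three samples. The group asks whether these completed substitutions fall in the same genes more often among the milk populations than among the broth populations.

Consider how a gene enters such a list. It may carry a mutation that endures, or one that is recorded once and never again. Let two populations have a and b genes of the first kind, with c in common. Their union contains a + b − c genes, so their Jaccard similarity is J = c/(a + b − c).

If the lists pooled every call ever made, they could also contain t private genes of the second kind, giving c/(a + b − c + t). Unequal t between media could then imitate unequal parallelism, and the comparison would need repeating without those calls.

In this spreadsheet, however, every mutation was fixed in three successive samples. Hence t = 0, and the first expression applies directly.

Compute J for all pairs within each medium, and subtract the broth mean from the milk mean. Obtain a null distribution by reassigning whole populations to media, because each population contributes to several pairs. The result answers the question about substitutions, although some of those substitutions may have hitchhiked.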